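A vial of carotenoid pigments waits in an instrument tray, chilled to 10°C to prevent decay. Hour by hour, the signal from its oiliest esters can fall, probably because they crystallise. The analyst then reports far less than the tissue contained.

Heat can mislead as well. Briefly heating a raw grass digest to stop the reaction lowers the antibody signal for some dissolved wall sugars, probably by precipitating proteins attached to them. Identically heated controls conceal the change. The mechanisms differ, but in each case a step intended to hold the sample steady subtracts part of the answer.

**Worked case**

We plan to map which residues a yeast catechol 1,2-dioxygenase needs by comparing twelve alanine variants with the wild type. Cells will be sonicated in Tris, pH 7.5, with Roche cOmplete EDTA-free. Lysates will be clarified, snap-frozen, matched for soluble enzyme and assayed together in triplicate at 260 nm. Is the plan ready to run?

Every sample passes through two safeguards, and none bypasses them, so any harm they do will be attributed to the samples. Freezing takes the place of the cold tray, since it inactivates one yeast version and may do the same to ours. The protease inhibitor, like the heating, reaches the control too. It happens to suppress that version's activity by over 90%, although the ingredient and mechanism are unknown. Harmless and crippling substitutions could become indistinguishable, and the entire set, wild type included, could seem to lack iron.

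Change both steps. Lyse fresh cells cold without cocktail or EDTA, and assay promptly with 0.5 mM catechol at 20–25°C, including wild type in each session. Don't substitute overnight refrigeration, since crude activity halves in about a day. Call a soluble variant inactive only after testing it in unfrozen, inhibitor-free lysate.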